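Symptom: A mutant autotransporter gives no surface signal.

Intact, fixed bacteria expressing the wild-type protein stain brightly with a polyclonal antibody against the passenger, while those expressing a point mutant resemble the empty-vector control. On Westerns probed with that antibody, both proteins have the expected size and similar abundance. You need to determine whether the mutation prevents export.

Possible cause: Export may be blocked, but the passenger could also be outside and functional, in a conformation that masks its epitopes. Denaturing blots cannot distinguish these cases. How often masking occurs is unknown.

Action: Test exposure without relying on those epitopes. Tag both passengers away from the mutation, confirm unchanged expression and stain for the tag, including untagged and export-defective controls. Also blot unfixed cells before and after proteinase K treatment that spares a protease-sensitive periplasmic protein. Surface tag signal or loss of the passenger band indicates export despite absent serum staining.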